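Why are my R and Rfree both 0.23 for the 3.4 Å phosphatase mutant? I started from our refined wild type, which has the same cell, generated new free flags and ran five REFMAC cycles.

Your new free set almost certainly isn't free. The wild type was refined against most of those reflections, and five cycles won't erase that memory, so Rfree is artificially low.

Copy the wild-type flags onto the mutant data, checking for consistent indexing if your space group allows alternatives. Restart from the wild-type model with rigid-body refinement, then 30 to 50 cycles with jelly-body or ProSMART restraints. Expect a gap of a few points, with Rfree probably higher.

If the original flags are lost, try the deposited structure factors, if any. Otherwise keep the new set, shake the coordinates by about 0.3 Å, reset the B factors and refine until Rfree levels off. Simulated annealing in Phenix is another way to reduce the bias.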